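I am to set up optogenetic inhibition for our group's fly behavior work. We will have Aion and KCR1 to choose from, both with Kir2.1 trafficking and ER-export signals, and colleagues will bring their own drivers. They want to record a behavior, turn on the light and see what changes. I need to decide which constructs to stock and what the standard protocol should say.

An animal can respond to silencing light even when its behavior was already abnormal. A before-and-after recording therefore won't be enough, and I need to choose expression levels with the baseline in mind.

For Aion I'll stock 5xUAS, which suffices for silencing. With these signals, 20xUAS Aion in larval A08n neurons weakens the response to nociceptor stimulation before activation. It isn't known how far that extends to other cells, which is a reason to check each colleague's driver.

For KCR1 I'll stock the validated 20xUAS lines, since they silence while leaving unlit memory intact. Anyone expressing them pan-neuronally should allow for losing about a quarter of the animals during development, even in the dark.

The protocol will begin by comparing unactivated, retinal-fed animals with driver-only and effector-only controls. Given a mismatch, we'll first exclude stray light, apply closing light if the channel is bistable like Aion, and retest. If that restores behavior, we'll fix the lighting. Otherwise we'll try weaker expression and compare again. Any line that matches its controls, inhibits and recovers will stay in use.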